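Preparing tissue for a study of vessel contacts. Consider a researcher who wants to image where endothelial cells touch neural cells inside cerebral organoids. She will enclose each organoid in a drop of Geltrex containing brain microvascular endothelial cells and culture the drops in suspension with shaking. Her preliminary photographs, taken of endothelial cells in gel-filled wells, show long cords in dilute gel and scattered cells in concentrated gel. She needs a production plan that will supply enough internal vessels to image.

Photographs like these arise when cells have nowhere to assemble except within the gel, and nothing disturbs the gel while they do so. Such assays favor about 40% Geltrex. An organoid culture differs on both counts.

First, the drop is transient. As it degrades and the organoid enlarges, endothelial cells reach the tissue, link up across its surface and grow inward. Denser gel delivers them later, but poor cord formation in a well does not rule it out. Second, the drop must withstand handling and weeks of motion. At 60%, networks are well branched but drops break easily. At 95%, vessels are wide, sparse and interrupted. The plan should therefore begin at 80%, which is 20 to 40 percentage points above what the photographs, or a compromise based on them, would suggest.

On day 8, suspend the cells in cold endothelial medium at 10 million per mL. On ice, mix 5 µL with 20 µL of Geltrex per organoid, giving 50,000 cells. Much larger doses deposit in layers, and cells added after setting form less stable networks. Embed on dimpled Parafilm, set at 37°C for 30 minutes, and rinse gently into anti-adherence-treated six-well plates.

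Feed with one part endothelial medium to seven parts organoid medium, with 50 ng/mL VEGF. Use expansion medium for three static days, then change to the maturation mixture and shake at roughly 85 rpm, adjusted for the shaker. Replace medium every three to four days until day 40.

The thresholds come from one laboratory, and breakage rates are unknown. Before full production, test 80% and its neighbors on shaken organoids at 2,000 cells per µL. Count intact drops, follow their area, measure CD31 coverage, junction density and free ends, and confirm ingrowth in sections. Dilute only if the networks are inadequate and softer drops survive. Visible vessels do not establish perfusion or a tight barrier.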